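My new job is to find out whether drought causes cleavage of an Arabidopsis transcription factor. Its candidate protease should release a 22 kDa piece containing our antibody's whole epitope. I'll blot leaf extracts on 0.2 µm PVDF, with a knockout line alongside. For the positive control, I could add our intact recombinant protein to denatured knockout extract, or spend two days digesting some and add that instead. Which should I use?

Cross-reacting bands are the obvious worry, but the knockout will expose those. I'm more concerned that I might use one molecule to vouch for my ability to see another. A control establishes sensitivity for what it contains, and a different species may be detected far less well.

The intact protein could give a splendid band while plenty of the 22 kDa piece stayed invisible. I would then wrongly report that drought produces none. With junctophilin-2, denatured fragments can blot faintly despite holding the complete epitope. No one knows why, so I can only suspect the same of a plant protein.

I'll make the digest, because possessing the epitope doesn't establish that a fragment is detectable. I'll use tenfold steps of protease, choose a dose where the piece accumulates, and confirm its identity by mass spectrometry. Coomassie staining beside known amounts of intact protein will give me a rough quantity independent of the antibody. Then I'll spike dilutions into the denatured extract and find the detection limit. If a meaningful amount doesn't show, I'll change antibody or use targeted mass spectrometry before interpreting an empty lane.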